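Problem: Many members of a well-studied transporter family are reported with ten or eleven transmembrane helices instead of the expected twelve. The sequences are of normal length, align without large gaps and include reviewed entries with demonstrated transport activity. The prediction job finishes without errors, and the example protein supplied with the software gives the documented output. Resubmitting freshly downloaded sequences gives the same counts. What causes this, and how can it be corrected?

The most likely cause is that the predictor is missing real helices. Even a tool with high general accuracy can do badly on a familiar family, because similar sequences repeat the same error. Transporter helices often contain polar or charged residues, or breaks at the substrate binding site, and depend on their neighbors to sit in the membrane. Methods driven largely by hydrophobicity, such as TMHMM, can score these as loops or merge two closely spaced helices into one. Full-length, active proteins that align well are unlikely to have lost helices, and the successful example only shows that the software runs properly.

To confirm this, map the predicted helices onto an alignment that includes a family member with an experimental structure, taking its membrane boundaries from OPM or PDBTM. The missing helices will probably fall at the same few positions. A conserved stretch with a membrane probability just below the cutoff indicates a missed helix, while a single segment of about 35 to 45 residues spanning two known helices indicates a merger. Counts of eleven are especially suspect, because they put the termini on opposite sides of the membrane, whereas twelve puts them on the same side.

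Check the first helix separately, since programs that also predict signal peptides sometimes assign it as one and drop it from the count. If the raw output shows all twelve, the fault is instead in the script or length filter that summarizes it.

To correct the counts, use curated annotations where available, though many are themselves predictions, and rerun the set with several methods, such as DeepTMHMM, TMbed and TOPCONS. Drawing on homologs, as TOPCONS does, is no guarantee. Which tool does best varies between datasets, and your family may behave differently from others, so test each first on well-characterized members of every large subfamily. Then take a consensus, giving experimental topology much more weight than any prediction. For remaining disagreements, transfer helix boundaries from a close reference (over about 40% identity, with all helices aligned), and inspect AlphaFold models positioned in the membrane with PPM. Avoid lowering a threshold until twelve appears, as that can introduce false helices elsewhere.

Report the raw predictions and curated counts separately, with the method and version. Treat a protein as a real exception only if the alignment and structural model both support it, and confirm experimentally if a conclusion depends on it.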